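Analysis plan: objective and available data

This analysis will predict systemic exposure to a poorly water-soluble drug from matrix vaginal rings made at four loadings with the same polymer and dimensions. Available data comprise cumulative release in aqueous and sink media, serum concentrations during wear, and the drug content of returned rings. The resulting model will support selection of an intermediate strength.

We will first check whether delivery plateaus. Vaginal fluid may saturate, making drug removal rate-limiting, in which case sink-based scaling would overpredict higher strengths. Overlapping aqueous profiles will count only as a warning, since closed vessels can saturate when the body does not. Confirmation will require similar released masses from differently loaded worn rings that retain most of their drug.

Each sink profile, including samples within eight hours, will be fitted as P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), with burst P0, fast pool A and slow pool B summing to the loading. Holding these amounts fixed, we will divide both rates by (1 + γ) and match mean loading minus residual at removal. **Every loading will receive its own γ**, because a common value cannot reproduce a plateau. Intermediate strengths will use interpolated values.

The slowed rates will drive a population pharmacokinetic model fitted jointly to serum concentrations and individual released masses. Because this approach has limited validation, we will withhold an intermediate loading, refit, and require area under the curve and peak predictions within 10%.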